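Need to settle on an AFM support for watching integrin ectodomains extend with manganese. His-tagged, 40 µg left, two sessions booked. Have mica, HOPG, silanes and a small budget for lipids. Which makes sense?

I'd use freshly cleaved mica with a brief nickel pretreatment, imaging in buffer. It is flat enough to resolve the legs, uses little protein and needs the least development for two sessions. The aim is to hold the molecules loosely enough that they can still extend, so accept some movement between frames.

- Treat the mica with 1 to 5 mM NiCl2 for a few minutes, then rinse well with water, since free nickel could affect the integrin's metal sites. Expect adsorption through more than just the tag.
- Deposit protein at 1 to 3 µg/mL for about five minutes in 20 mM HEPES, pH 7.4, 150 mM NaCl, 1 mM MgCl2 and 1 mM CaCl2, then rinse.
- Record the bent state with a soft cantilever, around 0.1 N/m, in gentle tapping mode.
- Exchange thoroughly into calcium-free buffer with 1 to 2 mM fresh MnCl2, because calcium opposes activation. Avoid phosphate, which precipitates manganese.

Use the first session to tune adhesion. Lower the salt if molecules get swept away, and reduce or omit nickel if they look pinned. A tightly held protein can image well yet respond slowly, so suspect the surface before adding more manganese. Also image protein preincubated with manganese for 15 to 30 minutes. If that is extended but adsorbed molecules won't switch, the surface is probably restraining them, and you still have a population comparison.

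In that case, try a mica-supported bilayer with 2 to 5% Ni-NTA lipid for session two, ordering the lipids now. Tag tethering gives more freedom, but proteins diffuse too quickly to image on fluid DOPC, so use gel-phase DPPC, fusing vesicles at about 60 °C. Mica coated with aminosilane or polylysine suits snapshots but may grip too hard for switching. I'd skip HOPG, which tends to denature proteins.

Split your stock into 1 to 2 µg aliquots, as each deposition needs only about 0.1 µg. Check whether your construct has a C-terminal clasp too, since that favours the bent state and cleaving it may remove your tag.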